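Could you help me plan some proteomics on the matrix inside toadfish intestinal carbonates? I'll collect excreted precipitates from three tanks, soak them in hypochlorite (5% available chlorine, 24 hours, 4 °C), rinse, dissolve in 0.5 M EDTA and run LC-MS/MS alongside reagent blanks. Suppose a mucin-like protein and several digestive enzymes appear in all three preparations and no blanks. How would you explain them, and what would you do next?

These precipitates leave the gut wrapped in mucus, so I'd first ask whether that coat could outlast the bleach. Five percent available chlorine is about 0.7 M oxidant, or 7 mmol in 10 mL. As a rough estimate, 100 mg of precipitate carrying 10 mg of organic matter would consume about 1 mmol even if extensively oxidised. Diffusion across a millimetre of wet material takes tens of minutes, and although consumption and cold will slow the advancing front, 24 hours is generous. Exposed protein is rapidly modified and fragmented. Surviving mucus would require large compact clumps or very little bleach, so it is unlikely with dispersed material in excess solution.

The other concern is whether dissolution finishes. A millilitre of 0.5 M EDTA can bind the metal from at most about 50 mg of carbonate, so use several millilitres per 100 mg, keep it near pH 8, and desalt before digestion. Running short would reduce your yield, but would not create these identifications.

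I would read the proteins as most likely enclosed within the mineral, where bleach could not reach them. The crystals grow in fluid containing mucus and digestive enzymes, so both can be trapped during growth. Their presence in all three preparations and no blanks supports reproducible incorporation, but does not show that they control precipitation.

Next, compare their relative abundances with intestinal fluid and mucus, since strong enrichment in the mineral would suggest selective binding. Confirm their location by comparing intact bleached material with a portion dissolved before bleaching, and check that their signal plateaus with longer bleaching of intact crystals. Then test enriched candidates or fractions from unbleached material in a calcification assay at realistic magnesium concentrations, alongside an unrelated protein. The mucin-like protein is a sensible first candidate, while the enzymes may simply be passengers.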